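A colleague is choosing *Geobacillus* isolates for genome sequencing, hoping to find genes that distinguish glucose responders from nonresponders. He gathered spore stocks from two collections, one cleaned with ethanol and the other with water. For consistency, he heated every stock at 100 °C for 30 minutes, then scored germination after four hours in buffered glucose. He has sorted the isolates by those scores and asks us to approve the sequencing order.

Hold the order, because his groups may reflect purification history. Ethanol and heat each activate these spores, but heating ethanol-cleaned stocks can suppress germination to 5% or less. He could be seeking genes to explain a handling artifact.

He should grow fresh spores and give every isolate the same single activation: water washes, 30 minutes at 100 °C and ice, with no ethanol. Before labelling any isolate a nonresponder, he should also try an unheated portion given 50% ethanol for one hour at 25 °C and four water washes. Then he can regroup them.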